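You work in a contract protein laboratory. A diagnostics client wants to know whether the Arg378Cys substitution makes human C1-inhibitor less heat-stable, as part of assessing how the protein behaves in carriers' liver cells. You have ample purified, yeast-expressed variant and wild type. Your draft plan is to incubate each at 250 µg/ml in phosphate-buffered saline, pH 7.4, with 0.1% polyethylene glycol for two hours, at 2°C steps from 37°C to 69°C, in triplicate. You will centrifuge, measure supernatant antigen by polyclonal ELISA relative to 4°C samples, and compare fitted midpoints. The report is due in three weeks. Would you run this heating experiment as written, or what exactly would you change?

The client's interest is in liver cells, where this serpin passes through an endoplasmic reticulum packed with protein. My buffer is dilute, and 0.1% polyethylene glycol limits sticking but excludes almost no volume. Heat-induced loss of a serpin depends on both partial unfolding and association of the intermediates, and crowding can strongly favour association. Two proteins could therefore share a midpoint in saline yet separate when crowded, making a negative result falsely reassuring.

Would crowding simply shift both equally? It might, but I cannot assume that if the substitution changes how readily an intermediate polymerizes. Material is ample, and doubling the design gives about 200 heated samples, manageable in three weeks. Albumin would itself denature within my range, and concentrated polyethylene glycol can precipitate native protein, so Ficoll 70 suits the job better.

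The readout also matters. Small polymers may stay in the supernatant and react with a polyclonal antibody, especially when viscosity slows pelleting. Diluting before the spin deals with viscosity, while a native gel distinguishes monomer from soluble polymer. Any effect of Ficoll on the ELISA should largely vanish at assay dilution and cancel against matching cold samples.

Yeast glycans differ from human ones, but both proteins share the host, so the comparison remains useful. The new cysteine might form disulfides, yet a reductant would attack the native bonds and erase a potentially real mechanism. The temperature spacing and triplicates are adequate.

I would run both proteins in the drafted buffer with and without 250 mg/ml Ficoll 70, each with matching 4°C references, making the crowded comparison primary. I would dilute all samples equally before centrifuging and check monomer loss across the transition on native gels. A crowding-dependent defect is unproven, but I think the risk of missing one is substantial.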